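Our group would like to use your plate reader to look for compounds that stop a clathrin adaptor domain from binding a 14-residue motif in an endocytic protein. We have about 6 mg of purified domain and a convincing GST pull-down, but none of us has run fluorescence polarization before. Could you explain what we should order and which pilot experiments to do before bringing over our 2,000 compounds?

Choose a peptide to label and measure its affinity first, because that decides whether 6 mg is enough. The free peptide tumbles quickly and gives low polarization, binding raises it, and inhibitors bring it back down.

The labeled peptide need not be your motif, which may bind weakly or become insoluble with a dye. Adaptor domains often have several partners, so look for one with the same key residues or sensitivity to the same domain mutations. If it binds your site more tightly and is likely to stay soluble, label that, keeping fragment boundaries known to bind. Otherwise, label your 14-mer.

Get 1 to 2 mg with N-terminal fluorescein on a short linker, at 95% purity or better. Also order about 5 mg each of your unlabeled 14-mer and a mutant lacking the key binding residues, plus black, nonbinding, low-volume 384-well plates. If the motif is at the protein's extreme C terminus, keep the free carboxylate.

Start with 20 µL wells in 25 mM HEPES pH 7.5, 150 mM NaCl, 0.01% Tween-20 and 0.5 mM TCEP, reading at 485 nm excitation and 530 nm emission.

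1. Check that the labeled peptide dissolves, then dilute it alone and choose a concentration giving at least ten times the buffer intensity, usually 10 to 50 nM.
2. Titrate protein in twofold steps from about 100 µM. You want a plateau and ideally a rise of 100 mP. Use cleaved domain if possible, or include a GST control.
3. Choose a protein concentration giving 50 to 80% binding, and check that your unlabeled 14-mer competes fully while the mutant does not.
4. Test 0 to 5% DMSO, and read at 15, 60 and 120 minutes to check stability.
5. Run half a plate each of bound and fully competed controls on two days. A Z', which compares their separation with their scatter, above 0.5 means you are ready.

Allow about 60 mL for the screen, including controls and dead volume. For a 30 kDa domain, that takes 1.8 mg at 1 µM but 18 mg at 10 µM. These motifs often bind weakly despite good pull-downs, so without a tighter peptide you may need more protein or a TR-FRET assay.

Screen at around 20 to 50 µM, and save total intensities too, since they expose fluorescent compounds and quenchers. Confirm hits in your pull-down, especially if you labeled another partner's peptide.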